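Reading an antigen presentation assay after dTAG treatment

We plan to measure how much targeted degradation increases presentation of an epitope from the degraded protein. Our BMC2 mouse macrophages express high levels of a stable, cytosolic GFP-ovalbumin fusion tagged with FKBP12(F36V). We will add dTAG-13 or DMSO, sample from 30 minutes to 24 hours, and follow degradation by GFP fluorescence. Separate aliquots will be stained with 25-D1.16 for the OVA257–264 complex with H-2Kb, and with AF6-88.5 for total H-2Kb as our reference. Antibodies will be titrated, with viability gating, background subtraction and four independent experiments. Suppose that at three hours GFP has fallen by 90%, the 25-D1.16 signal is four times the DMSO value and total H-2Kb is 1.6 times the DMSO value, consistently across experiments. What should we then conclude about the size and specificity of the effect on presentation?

The tempting calculation is to divide 4 by 1.6 and report a 2.5-fold specific effect. That treats total H-2Kb as a reference independent of the treatment, which it may not be. Class I molecules need peptide to leave the endoplasmic reticulum efficiently and remain stable at the surface. Destroying most of an abundant protein within three hours releases a burst of peptides, which could itself raise surface H-2Kb. Dividing would then remove part of the effect you want to measure.

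Some simpler explanations look unlikely. Viability gating and background subtraction address dead cells and autofluorescence, separate aliquots exclude competition between the antibodies, and four consistent experiments argue against chance. The GFP loss supports efficient degradation, as expected for this tag.

The source of the extra H-2Kb remains open, though. For OVA257–264 alone to explain it, that epitope would have to occupy about a fifth of surface H-2Kb before treatment, which seems high. Other peptides from the fusion could contribute, but so could a general response of the macrophages to the compound or to the burst of degradation. The DMSO comparison cannot separate these possibilities. Nor can you subtract one signal from the other, since the antibodies have different fluorescence scales.

I would conclude that dTAG-13 raises surface presentation of the epitope about fourfold per cell at three hours, alongside a 1.6-fold rise in total H-2Kb. The 2.5-fold ratio describes enrichment of the epitope among H-2Kb molecules, and should not be presented as the corrected effect size. I am fairly confident that the response favours this epitope, since a uniform increase would move both signals equally, but these data do not show that all of it comes from degrading the target.

Before making that stronger claim, run the same treatment and stains on cells expressing comparable GFP-ovalbumin without the degradation tag. If both signals stay flat, you can reasonably attribute the full fourfold increase to targeted degradation. If they rise, the compound is contributing by another route.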